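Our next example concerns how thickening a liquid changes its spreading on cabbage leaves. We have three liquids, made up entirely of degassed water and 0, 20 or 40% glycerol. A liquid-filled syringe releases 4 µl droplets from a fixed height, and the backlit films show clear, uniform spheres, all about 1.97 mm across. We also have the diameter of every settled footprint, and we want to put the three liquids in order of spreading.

Before dividing one diameter by another, ask whether the denominator represents the liquid. There is a case where it may not. When you pipette surfactant solutions, droplets can carry bubbles, apparently more often as concentration rises. The camera counts that air as droplet, and a good spreader receives a poor score. You would then rank by wetted area at equal liquid volume.

Now look at what we have. These liquids contain no surfactant, and the spheres are clear. We can check their size as well. Four microlitres is four cubic millimetres, and the diameter of that sphere, (6V/π)^(1/3), is 1.97 mm. That is just what the camera saw, so liquid accounts for the whole droplet.

We therefore use the ordinary spreading factor. For each impact, take the footprint diameter D at the same time after settling, and divide by that droplet's pre-impact diameter, D₀. Average the ratios for each liquid, attach confidence intervals and put them in order. No correction is needed, and the highest ratio identifies the liquid that spreads furthest under these conditions.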